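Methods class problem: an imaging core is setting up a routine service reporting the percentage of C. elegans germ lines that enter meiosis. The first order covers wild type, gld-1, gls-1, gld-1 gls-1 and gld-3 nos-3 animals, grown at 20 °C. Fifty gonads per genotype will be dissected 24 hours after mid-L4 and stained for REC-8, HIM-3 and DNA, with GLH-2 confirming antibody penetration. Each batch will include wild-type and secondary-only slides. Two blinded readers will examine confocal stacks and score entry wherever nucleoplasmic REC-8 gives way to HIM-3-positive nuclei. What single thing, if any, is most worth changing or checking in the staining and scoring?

I can dispose of the technical worries fairly quickly. GLH-2 will expose gonads that the antibodies failed to penetrate, the wild-type and secondary-only slides cover batch failure and background, and blinded reading of stacks limits wishful scoring. Fifty gonads give a margin of about fourteen percentage points at worst, adequate for large differences. Germ cells in gld-1 animals can enter meiosis and later return to mitosis, but scoring entry wherever it occurs accommodates that.

What about the markers themselves? In wild type, nucleoplasmic REC-8 recedes and HIM-3 appears on chromosome axes at about the same place, so either reports entry. For that to hold in a mutant, cells entering meiosis must still make enough HIM-3 to see. Yet these genotypes remove the RNA regulators that control meiotic protein accumulation. GLD-1 is a translational repressor, GLS-1 works with the GLD-4 poly(A) polymerase, and GLD-3 supports GLD-2. I cannot assume that HIM-3 abundance stays coupled to the other events of entry, especially in the doubles. I have a vague recollection that HIM-3 is poorly expressed in gld-1 gls-1, though I would not rely on it.

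If that happened, nuclei could begin prophase with little HIM-3, and the rule would score the gonad as never entering. GLH-2 would look fine, the wild-type slide would look fine, and both readers would agree. The result could resemble the real entry defect I expect in gld-3 nos-3. DNA morphology would not reliably rescue me, because the crescent shape of early meiotic nuclei itself depends on HIM-3. I need evidence that does not require axis assembly, and SUN-1 serine 8 phosphorylation at the nuclear envelope should supply it, provided I exclude dividing cells, which can also stain.

The risk worth checking is therefore a false failure of entry caused by weak HIM-3 expression. Before reporting percentages, I would co-stain the double mutants for phospho-SUN-1 alongside wild type, and broaden the scoring rule if it reveals meiotic nuclei that HIM-3 misses.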